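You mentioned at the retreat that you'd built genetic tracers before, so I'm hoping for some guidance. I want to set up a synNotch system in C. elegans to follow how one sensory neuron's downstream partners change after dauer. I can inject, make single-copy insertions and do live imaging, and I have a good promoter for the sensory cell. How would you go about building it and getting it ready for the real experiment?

I'd build it around one known synaptic pair first, treating this as method development, since mammalian synNotch may need tuning in worms.

1. Express a tagged ligand from your sensory promoter, trying CD19 fused to synaptobrevin and to syndecan, with CD19 facing outward. In flies, neurexin fusions can label non-partners despite looking synaptic, probably through stray ligand at other contacts. This varies between labs and may differ in worms, so let the non-partner test in step 4 choose your fusion. Confirm that it reaches synapses and that the promoter stays active through dauer and recovery.

2. Make a receptor from the matching antibody fragment, the Notch regulatory and transmembrane regions, and the cGAL activator, driving a UAS nuclear fluorescent reporter. Codon-optimize and add introns.

3. Screen a few receptors as arrays in the known partner, injecting around 5 to 20 ng/µl. Include Drosophila Notch and LIN-12 regulatory regions, since leak and force requirements differ.

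4. Insert the best as a single copy under a pan-neuronal promoter such as rab-3. Require silence without ligand, then compare labeling with the connectome, rejecting ligands that label neighbors that touch without synapsing. If it leaks without ligand, lower receptor expression first.

5. Control timing, because lingering label will hide lost partners. Use a destabilized reporter, or photoconvert old signal after recovery and score new signal.

6. Compare post-dauer and continuously grown adults at matched stage and temperature, starting with twenty to thirty each, scored blind. NeuroPAL helps with identification if your colors are compatible.

Confirm changes with GRASP or iBLINC, which are also your fallback and the quicker route if you have only a few candidates.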